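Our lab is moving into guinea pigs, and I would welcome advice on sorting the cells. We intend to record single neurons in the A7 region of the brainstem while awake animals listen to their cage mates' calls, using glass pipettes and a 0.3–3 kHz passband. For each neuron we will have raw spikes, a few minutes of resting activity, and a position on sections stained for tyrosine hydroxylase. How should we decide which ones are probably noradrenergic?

Test your waveform criterion before adopting it. In rat A7, putative noradrenergic spikes overlap ordinary ones in width and mostly lack a notch after the peak, but their trough comes disproportionately late. Whether guinea pigs share this is unsettled. If they do, a width limit would mix your groups and requiring a notch would lose most candidates.

Average each cell's identically filtered spikes, peak upward. From onset, time the baseline crossing after the peak and the following trough, then divide trough time by crossing time. Ordinary rat spikes give about 1.5, so review your landmarks and filter if yours differ much.

Plot histograms of trough time and the ratio, highlighting cells that lie among stained neurons and fire slowly and regularly. If the ratio isolates them better, cut at its gap before viewing call responses, with the rat value of about 1.7 only as a reference. If trough time does equally well, keep it. If neither works, use histology and firing. In every case, accept only cells lying among stained neurons as putative noradrenergic.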